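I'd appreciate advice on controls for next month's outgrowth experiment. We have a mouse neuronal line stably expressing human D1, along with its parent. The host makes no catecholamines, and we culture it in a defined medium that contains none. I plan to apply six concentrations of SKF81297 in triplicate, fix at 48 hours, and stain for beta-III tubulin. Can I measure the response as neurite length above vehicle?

Use your normal medium and compare with vehicle, as you propose.

That comparison becomes a problem when the culture supplies the receptor's ligand. NS-1 cells stably expressing human D1, for example, make dopamine that activates the receptor, and they put out neurites with no drug present. Agonists are tested on those cells in 10 µM reserpine, which depletes the dopamine, with reserpine alone as the reference.

Dopamine is a catecholamine, and neither your host nor your medium provides any. There is none to stimulate D1 and none for reserpine to deplete.

For the first run, add parental cells with vehicle and with your highest agonist concentration, plus D1 cells given only the antagonist SCH-23390 at 10 µM. These routine controls characterize the new line's baseline and show whether the response needs the introduced receptor. Hold the solvent constant across the dilution series and trace all images with the same settings.

Then subtract the vehicle mean from each treatment's length per cell and plot the result against concentration. Go ahead without reserpine.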